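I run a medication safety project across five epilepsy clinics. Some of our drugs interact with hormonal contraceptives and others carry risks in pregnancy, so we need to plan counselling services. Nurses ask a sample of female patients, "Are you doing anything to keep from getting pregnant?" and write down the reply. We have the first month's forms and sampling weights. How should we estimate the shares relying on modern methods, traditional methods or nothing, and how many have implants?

Change the interview before estimating anything. Open questions can miss substantial modern use, and in some settings reported implant and injectable use doubles once they are named. A woman may not think of an old implant as something she is "doing", though that explanation is untested. You could be missing the very patients who need advice on interactions.

1. Keep the opening question, then describe and ask about every method not volunteered, especially long-acting ones. Ask everyone, including those who said no or already named a method.

2. Specify the past month in all questions, and record spontaneous and prompted answers separately.

3. Fix the classification now, for example counting only withdrawal and periodic abstinence as traditional.

4. Before and after prompting, calculate weighted shares using only modern methods (M), only traditional methods (T), both (C) and neither. Let Δ mean after minus before.

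5. State your primary counting rule, and report both. The modern gain is always ΔM + ΔC. Under most-effective-method coding, the traditional gain is ΔT, and you should expect the modern gain to be larger. Under any-use coding, it is ΔT + ΔC, and the modern gain can still rival it. State the scale too, since proportional gains under any-use coding tend to favour traditional methods, which start lower.

6. Confirm that nonuse falls by ΔM + ΔT + ΔC. Cross-tabulate categories before and after to distinguish newly identified users from women adding a method.

7. Examine each method by clinic. Where implants or injectables jump, compare nurses and ask for insertion or injection dates, since prompted answers can include overreporting.

Findings from other groups are mixed, and patterns in general surveys may not carry over to your patients or wording. Pilot the revised interview at each clinic and measure the gain yourself before planning services around it.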